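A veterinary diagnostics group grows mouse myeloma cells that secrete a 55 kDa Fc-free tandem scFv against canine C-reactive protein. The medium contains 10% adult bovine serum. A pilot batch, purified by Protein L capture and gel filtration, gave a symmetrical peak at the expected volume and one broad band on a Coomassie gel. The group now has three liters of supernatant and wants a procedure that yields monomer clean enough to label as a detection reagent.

**Question 1. Does the pilot establish purity?**

It does not. Although charts list Protein L as not binding bovine immunoglobulin, IgG can carry over, probably because even slight retention of an abundant protein matters. Albumin can also travel in complexes with product, mostly in early fractions. Bovine kappa chains of about 50 kDa can coelute with monomer and merge with it on a gel. The evidence comes from a single construct in plasma, and this medium has roughly a tenth as much IgG, so the group must test its own material.

**Question 2. What should happen before gel filtration?**

Load the clarified supernatant directly on Protein L, since the 50% saturated ammonium sulfate precipitation used for plasma is usually unnecessary here. Wash, elute with acid, neutralize and exchange into PBS at pH 7.2. Measure bovine IgG by ELISA.

If there is enough to matter, apply the eluate to Protein G and save the unbound material. Having no Fc is what lets the product pass while roughly nine tenths of the IgG stays behind. Calculate removal as 1 − (IgG mass after / IgG mass before), and measure product recovery too. Omit this column if the product binds it. Protein A is a poorer choice because it can capture VH3-family fragments. Do not count on recombinant Protein G to remove albumin.

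**Question 3. How should fractions be chosen?**

Separate aggregates, dimer and monomer on Superdex 200. Silver-stain about 500 ng of each fraction on a nonreducing gel that resolves 50 from 55 kDa, such as 8% acrylamide. In reduced samples, disulfide-linked light chains should move to about 25 kDa while product remains near 55 kDa. Identify product and albumin by blot or ELISA, because they migrate close together without reduction. Combine the cleanest monomer fractions, leaving out the dimer shoulder. If kappa chains persist, check for assay background with an antigen-negative sample.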